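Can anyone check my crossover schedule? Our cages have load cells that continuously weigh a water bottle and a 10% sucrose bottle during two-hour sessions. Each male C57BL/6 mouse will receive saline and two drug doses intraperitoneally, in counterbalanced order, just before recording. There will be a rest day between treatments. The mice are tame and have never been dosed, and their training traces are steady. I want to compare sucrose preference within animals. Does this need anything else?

Add a run of daily saline injections before recordings. In tame mice, an unfamiliar injection can still increase water intake with sucrose nearly unchanged, lowering preference however you measure it. Counterbalancing only spreads that disturbance across treatments, and it can recur with injections every other day. Daily injections tend to make it fade, so give saline on your rest days too. Start the crossover once the water channel on injected days matches the training traces. Check this directly, because the benefit of daily spacing has not been separated from simple repetition.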